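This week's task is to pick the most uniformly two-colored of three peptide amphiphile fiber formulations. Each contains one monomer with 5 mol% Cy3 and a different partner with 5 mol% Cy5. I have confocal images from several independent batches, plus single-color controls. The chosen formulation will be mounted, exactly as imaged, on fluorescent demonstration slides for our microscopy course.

Would I need to reverse the dyes here? That matters when labeled fibers stand in for unlabeled ones. Exchanging Cy3 and Cy5 can change the correlation's mean and distribution even at this loading, so a claim about the bare monomers would call for both assignments, with circular dichroism and hydrogen/deuterium exchange on unlabeled samples.

But our slides will carry these very formulations, dyes included. Anything the labels do to assembly is part of the product I am choosing. A reversed or dye-free sample would tell me about material we won't use.

So I'll do the ordinary analysis. I'll subtract background, check channel alignment, and use the single-color controls to correct bleed-through. Then I'll trace each isolated fiber and compute the normalized cross-correlation of its two profiles at zero shift. I'll compare formulation means against batch-to-batch variation, and look at the spread too, because students should find good overlap in nearly any field. The formulation with consistently high correlation gets mounted, and its recipe will specify which dye goes on which monomer.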